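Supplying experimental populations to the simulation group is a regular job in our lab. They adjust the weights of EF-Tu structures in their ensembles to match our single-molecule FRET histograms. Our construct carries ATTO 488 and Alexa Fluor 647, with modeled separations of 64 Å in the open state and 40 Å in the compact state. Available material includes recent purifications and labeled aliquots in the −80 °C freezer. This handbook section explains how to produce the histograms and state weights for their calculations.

A histogram from thawed, labeled EF-Tu can contain a population at E = 0.9–1 that was absent before freezing. It appears unpredictably, even with flash-freezing in 25% glycerol, and a reweighting program will try to explain it with compact structures.

1. Base the submitted data on never-frozen protein. Label small amounts close to each session, preferably from a recent purification. If protein is already labeled, keep a working portion dark on ice and use it promptly. Freezer stocks serve only as reserves.
2. Calculate the expected peaks with E = 1/[1 + (R/R₀)⁶]. For R₀ = 53 Å, they fall near 0.24 and 0.84, so the artifact may hide within the compact peak. A contaminating fraction f turns the true weight p into f + (1 − f)p. If both were 0.10, the modelers would receive nearly double the correct weight.
3. Equilibrate 0.5–1 µM protein in 10 mM nucleotide at 37 °C for two hours, because freshly added GDP gives too high a compact fraction. Measure at 50–100 pM in 1 mM nucleotide with 0.1 mg/mL BSA.
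4. Establish replicate unfrozen references with GDP and a nonhydrolyzable GTP analog. These define normal scatter and the expected response.
5. Open each session with GDP, where extra high FRET stands out, and test every reserve tube likewise. Using only doubly labeled molecules, compare the proportion above 0.9 with the reference. Label anew if the rise exceeds fresh scatter. Truncating the histogram would strip out real compact molecules and bias the weights again.
6. Verify that the analog drives compaction, and obtain at least three measurements from two purifications to show reproducibility.
7. Send complete histograms, fitted weights, uncertainties and storage histories, so that the modelers can trace each input.

Never subtract a standard artifact percentage, because its size, frequency and cause are not established. Protection by nucleotide is unproven, and only the controls can show how long unfrozen protein remains usable.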